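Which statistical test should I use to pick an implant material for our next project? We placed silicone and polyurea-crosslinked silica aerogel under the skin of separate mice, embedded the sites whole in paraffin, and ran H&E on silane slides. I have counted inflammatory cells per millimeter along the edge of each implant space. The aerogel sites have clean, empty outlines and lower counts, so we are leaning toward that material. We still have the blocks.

Recut onto egg albumin-coated glass before testing anything. This aerogel survives paraffin sectioning but readily detaches early in staining from silane, as it does from poly-L-lysine and Superfrost. Your empty outlines probably arose that way, and adherent cells may have left too, flattering the aerogel. Albumin can keep it attached through H&E and coverslipping. The evidence is thin, so check a trial slide before dewaxing and after coverslipping. Then recount, using only intact interfaces in either group. Mark disrupted ones as not assessable, and don't choose a material from the present counts.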